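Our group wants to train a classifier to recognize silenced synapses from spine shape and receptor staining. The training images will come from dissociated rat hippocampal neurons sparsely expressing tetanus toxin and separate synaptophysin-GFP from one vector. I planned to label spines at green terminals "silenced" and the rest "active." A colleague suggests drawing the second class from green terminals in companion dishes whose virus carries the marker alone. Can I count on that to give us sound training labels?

For keeping toxin-silenced synapses out of the control class, yes, because the companion dishes contain no toxin. Your first scheme would label as active the many terminals in these cultures that lack both detectable GFP and intact VAMP2, the release protein that the toxin cuts. Any silent ones would blur the classes during training, and correct predictions on them would be scored as errors.

A better classifier is not guaranteed, as this control design has yet to be benchmarked against neighbors. Dishes can also differ in network activity, which a model could learn.

Prepare both dishes from each plating, with identical ages at infection and imaging and identical staining and acquisition. Crop only spines clearly contacted by a green terminal, so that viral preference for neuron types affects both classes alike. Label the crops by the virus their dish received, withhold the GFP channel from the model, and reserve whole preparations for testing.

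Follow your colleague's advice, and leave unverified GFP-negative neighbors out of both the training and test sets.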